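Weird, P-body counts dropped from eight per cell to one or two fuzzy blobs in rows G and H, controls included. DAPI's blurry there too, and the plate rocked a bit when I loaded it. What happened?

Most likely the plate wasn't sitting flat, so rows G and H were out of focus. Blurry DAPI and affected controls both point to the imaging, and P-bodies are small enough that slight defocus hides the dim ones and smears the rest into blobs. Leave those counts out and reimage.

I'd check these in order:

1. The plate was probably perched on the holder's edge or a clip. Remove any debris or label under the skirt, reseat it, and press each corner gently to confirm it no longer rocks. Then compare rows A and H. If both are sharp, you've fixed it.

2. The plate may be warped, particularly if it also rocks on a flat bench. Use the plate clamp if there is one, autofocus in every well, and widen the search range.

3. Condensation or dried medium under those rows could be blurring the image or misleading the autofocus. Suspect this if manual focusing never gives crisp nuclei, and clean the underside with lens tissue and 70% ethanol.

The quickest confirmation is to focus by hand on a control well in row H, where you should see about eight P-bodies per cell again. If autofocus stays unreliable, take a z-stack at roughly 1 micron steps spanning the focus error and count on maximum projections, treating every well the same way.

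If the cells are fixed, rerun the whole plate, because rows E and F may be slightly soft and undercounted without looking obviously wrong. If this was a live, timed treatment, repeat the affected conditions with their own controls. Previewing the four corner wells before each run will catch this in about a minute.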